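The gain on the vowel processor reads zero. Supposedly, the speaker now hears her voice with all its small variations removed. Record the headphones, though, and you may find plenty left, probably because the software's own errors are large beside such small deviations.

Now take a biochemist who blocks a protein by attaching a tail that covers its pairing surface. For a control, he mutates the tail to spoil binding. It can still inhibit completely, probably because attachment holds it so close. Both researchers have trusted a zero that they never measured.

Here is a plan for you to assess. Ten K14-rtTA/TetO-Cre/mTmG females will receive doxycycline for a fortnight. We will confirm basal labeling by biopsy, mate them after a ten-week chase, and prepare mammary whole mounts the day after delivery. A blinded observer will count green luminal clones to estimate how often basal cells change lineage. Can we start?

Our unmeasured zero is Cre activity during the chase, and a sensitive readout will enlarge whatever is left. Removing the drug resembles turning down the gain or mutating the tail. The irreversible reporter, like the tether, lets a weak activity have a full effect. Our estimate would come out too high, and might be entirely background.

Here is what you couldn't have deduced: with this driver, pregnancy can bring luminal labeling in mice that never had doxycycline. A strictly basal biopsy won't warn you, and a longer chase won't help. So first add never-induced females with every transgene, matched for parity and collection day. Have your observer count clones per amount of epithelium in both groups, with mice as replicates. Read small clones as probable leak unless induction raises their frequency.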